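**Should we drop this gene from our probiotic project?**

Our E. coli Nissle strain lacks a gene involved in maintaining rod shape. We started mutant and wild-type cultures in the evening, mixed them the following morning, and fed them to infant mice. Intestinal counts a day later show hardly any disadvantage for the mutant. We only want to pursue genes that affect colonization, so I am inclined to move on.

Dropping it now could mislabel an important gene as unimportant. Shape mutants sometimes recover normal form overnight, and dosing those cells can hide a defect of more than an order of magnitude. Nobody knows how widespread this is, so test yours.

Compete the strains again, with both exponential in one group and both stationary in another, matching live doses and handling. For every pup, divide the mutant/wild-type output ratio by its dose's plated ratio, then compare groups on a log scale. Move on if both groups' indices stay near one.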